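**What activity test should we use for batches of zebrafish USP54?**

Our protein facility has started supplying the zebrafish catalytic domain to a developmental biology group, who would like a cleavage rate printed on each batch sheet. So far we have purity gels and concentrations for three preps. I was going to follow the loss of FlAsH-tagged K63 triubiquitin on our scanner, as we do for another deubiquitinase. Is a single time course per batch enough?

**Top answer**

It can give a rough figure, provided the substrate is validated. FlAsH is known to impair USP54, so good preps could leave your facility looking poor. I don't know how strongly the zebrafish protein responds, and success with your other deubiquitinase cannot settle that.

I would standardize on TAMRA instead. Assemble the chain on a proximal ubiquitin whose last glycine has been exchanged for a short tail bearing one cysteine. Couple 1.1 equivalents of TAMRA–maleimide to it, quench with DTT, and purify by dialysis followed by size exclusion.

Establish the working enzyme concentration with dye-free triubiquitin. Then put dye-free and TAMRA chains through identical reactions, judging both by Coomassie. Should the fluorescent chains fall behind, resist adding enzyme, which would bury the discrepancy in your standard procedure. Test the tailed chain alone, and ordinary chains with free dye, to trace it.

When they match, fit each batch to remaining fraction = exp(−k_obs·t), and print that apparent rate with the assay conditions. Until then, unlabeled digests will supply a provisional number.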